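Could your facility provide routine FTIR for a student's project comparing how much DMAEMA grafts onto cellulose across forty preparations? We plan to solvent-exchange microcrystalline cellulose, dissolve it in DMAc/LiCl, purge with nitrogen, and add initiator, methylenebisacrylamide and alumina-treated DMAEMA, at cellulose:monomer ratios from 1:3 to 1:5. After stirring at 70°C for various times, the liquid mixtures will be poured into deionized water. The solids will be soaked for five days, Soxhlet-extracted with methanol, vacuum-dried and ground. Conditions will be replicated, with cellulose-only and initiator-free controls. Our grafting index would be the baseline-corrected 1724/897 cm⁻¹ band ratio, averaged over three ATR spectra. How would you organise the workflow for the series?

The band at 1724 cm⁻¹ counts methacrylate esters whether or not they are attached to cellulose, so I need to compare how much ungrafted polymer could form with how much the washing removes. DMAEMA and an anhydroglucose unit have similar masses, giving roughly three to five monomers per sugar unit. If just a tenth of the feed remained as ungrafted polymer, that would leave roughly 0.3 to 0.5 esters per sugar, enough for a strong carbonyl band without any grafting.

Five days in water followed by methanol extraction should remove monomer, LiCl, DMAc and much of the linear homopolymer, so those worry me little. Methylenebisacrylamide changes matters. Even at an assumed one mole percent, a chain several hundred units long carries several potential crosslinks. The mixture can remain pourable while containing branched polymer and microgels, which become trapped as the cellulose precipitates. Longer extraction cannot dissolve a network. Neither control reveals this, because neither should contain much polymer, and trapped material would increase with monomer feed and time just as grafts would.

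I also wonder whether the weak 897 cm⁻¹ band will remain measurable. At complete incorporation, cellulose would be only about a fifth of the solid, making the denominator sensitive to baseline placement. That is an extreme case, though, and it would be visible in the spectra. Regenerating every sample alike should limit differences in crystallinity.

Trapped network is therefore the main risk, and it could outweigh the grafts. Leaving out the crosslinker would change the reaction being compared, so is there a stage at which network and cellulose can be parted? After water is added, both are insoluble. Before that, cellulose and its soluble grafted chains are in solution, while microgels are suspended particles that should sediment or be caught on a filter if they are coarse enough. Viscosity will hinder this, so the mixture needs thinning with something that keeps cellulose dissolved.

I would add that separation to every preparation. Dilute the liquid about fivefold with dry DMAc/LiCl, centrifuge, starting at roughly 1,500 × g for ten minutes, and pass the supernatant through a fine glass sinter. Spin longer if a drop still shows particles under the microscope. Only the clear filtrate then goes into water for your washing and ATR procedure.

On the first preparations, I would also measure the washed pellet and an unseparated portion. A pellet with ester but no 897 cm⁻¹ band indicates that little cellulose is being lost, and the unseparated portion shows the size of the bias. Report the soluble fraction's ratio as a relative grafting index, since it does not by itself prove covalent attachment.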